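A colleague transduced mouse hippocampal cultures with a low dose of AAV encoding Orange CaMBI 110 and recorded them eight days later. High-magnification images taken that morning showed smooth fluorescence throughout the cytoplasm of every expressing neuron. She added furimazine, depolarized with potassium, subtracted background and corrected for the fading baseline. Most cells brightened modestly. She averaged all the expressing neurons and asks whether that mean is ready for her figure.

Her average can stand. Long expression becomes a problem when Orange CaMBI 110 builds up enough to form puncta, as it can within about five days at high viral doses. Such cells remain fluorescent but barely luminesce or respond, which lowers the mean. Here, the fluorescence was smooth in every cell on the day of recording, so that source of bias is absent. She has no reason to repeat the experiment earlier or to remove cells. She should plot the mean with its variation across cultures, as usual.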